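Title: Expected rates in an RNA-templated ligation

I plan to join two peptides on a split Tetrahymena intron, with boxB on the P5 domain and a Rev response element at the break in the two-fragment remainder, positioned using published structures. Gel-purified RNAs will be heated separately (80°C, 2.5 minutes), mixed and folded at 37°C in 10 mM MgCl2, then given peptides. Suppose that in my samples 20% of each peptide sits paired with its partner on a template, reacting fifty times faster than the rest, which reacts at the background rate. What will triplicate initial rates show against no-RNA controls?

The templated reactions should start about eleven times faster than the no-RNA controls, with the triplicates scattered around that ratio.

The observed rate is the sum of the contributions from the two populations. Taking the control rate as 1, the unpaired 80% contributes 0.8 and the paired 20% contributes 0.2 × 50 = 10. The total is 10.8 times background at the same peptide concentrations, and roughly 93% of the early product forms on the template.

Inserting boxB and the Rev response element could in principle disturb folding or docking of the intron pieces. That would act by lowering the fraction of peptide that is correctly paired, though, and you have set that fraction at 20% in your actual samples. Any misfolded or undocked RNA is already accounted for, so no further discount is needed.

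Take the slopes early, while only a small part of the paired population has reacted, because that is the period to which the 10.8-fold enhancement applies.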